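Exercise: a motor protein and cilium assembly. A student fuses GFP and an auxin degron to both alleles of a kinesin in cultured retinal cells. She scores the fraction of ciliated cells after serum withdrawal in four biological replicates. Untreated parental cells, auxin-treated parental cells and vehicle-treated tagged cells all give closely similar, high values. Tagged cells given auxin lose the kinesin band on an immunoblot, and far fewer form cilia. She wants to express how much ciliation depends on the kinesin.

Most people would first compare the tagged cells on auxin with the tagged cells on vehicle, and here that is correct. For each replicate, calculate the depletion effect as 1 − I/V, where I is the ciliated fraction with auxin and V is the fraction with vehicle. Report the mean and its uncertainty.

This comparison can mislead when a fluorescent fusion is already partly defective. The vehicle control then resembles a knockdown, and the measured effect shrinks or disappears despite efficient degradation. That risk is the reason to prefer a minimal degron with a short epitope when designing a new line.

The student's vehicle-treated cells, however, ciliate as well as the untreated parent, P, in the very assay she is interpreting. The tagging cost, 1 − V/P, is therefore near zero. Auxin does nothing to the parent, so she can attribute the drop to loss of the kinesin. She should keep the GFP line and report the effect. If she later studies another phenotype, that assay will need its own parental comparison.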